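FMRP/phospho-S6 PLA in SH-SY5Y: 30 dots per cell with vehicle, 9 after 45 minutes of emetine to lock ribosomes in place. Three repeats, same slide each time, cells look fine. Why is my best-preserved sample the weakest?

Probably because emetine holds ribosomes on mRNA without necessarily holding FMRP. Partners that need active translation can leave, and emetine or long, high-dose cycloheximide can induce eIF2α phosphorylation, a marker of initiation arrest. Vehicle is your better baseline.

Fix directly in formaldehyde, or try cycloheximide at 100 µg/mL for 15 minutes at 37°C. Accept it if dots and phospho-eIF2α, blotted against total, stay at vehicle levels.

FMRP can also bind stalled ribosomes, so check by comparing 0, 5 and 45 minutes of emetine, with ordinary staining for both targets alongside:

- If only the long exposure loses dots, five minutes may be usable, provided phospho-eIF2α stays at baseline.
- If phospho-S6 staining shifts, switch to total S6 or another ribosomal protein. Elongation inhibitors often raise phospho-S6, so check for merged dots being undercounted.
- If emetine always occupied the same well, swap positions to exclude drying.

A drop that persists with a total ribosomal marker and unchanged FMRP staining suggests real loss of proximity, which I'd check on a polysome gradient.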